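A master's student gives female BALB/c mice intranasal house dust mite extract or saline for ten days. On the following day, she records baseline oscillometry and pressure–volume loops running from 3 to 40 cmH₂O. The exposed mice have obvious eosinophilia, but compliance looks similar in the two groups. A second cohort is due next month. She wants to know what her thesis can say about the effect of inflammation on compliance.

**1. The usual reading would be that compliance is normal. Why does it fail?**

Her maneuvers barely register the deficit. Expect reductions near 3% with oscillometry and 6% with partial loops, even when compliance measured from degassed lungs is down about 35%. She can report only that her two maneuvers detected no difference.

**2. Her loops already reach 40 cmH₂O. What is missing?**

They lack an airless starting point. Lungs held at equal pressure can contain unequal amounts of air, and degassing probably helps by removing that variation.

**3. How should she measure the next cohort?**

Within three days of the last dose, she should finish her usual recordings and then add a terminal full-range loop. Under deep anesthesia, she ventilates with pure oxygen for about five minutes and occludes the airway for another five. Watching for leaks and incomplete degassing, she slowly inflates to 40 cmH₂O and deflates to −10 cmH₂O. Her primary outcome is the deflation slope, ΔV/ΔP, over a fixed linear window around 3–7 cmH₂O.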